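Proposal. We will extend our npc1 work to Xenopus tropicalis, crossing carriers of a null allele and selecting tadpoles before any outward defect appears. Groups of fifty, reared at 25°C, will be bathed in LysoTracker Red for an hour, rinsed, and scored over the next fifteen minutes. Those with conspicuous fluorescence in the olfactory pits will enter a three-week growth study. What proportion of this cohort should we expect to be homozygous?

Review. Selection here follows directly on exposure to a marker that healthy tissue also accumulates. In such cases nearly everything starts out positive. If the abnormality lies mostly in slow clearance, it becomes visible only after the supply has been removed long enough for healthy tissue to empty.

Normal tadpoles have acidic lysosomes too, and may well be conspicuous at fifteen minutes. No firm figure is possible, but the cohort could be little better than the unsorted one in four. Its many siblings would then make any growth defect look mild or inconsistent.

My suspicion comes from zebrafish. At 3 days post-fertilization, npc1 nulls are only a little brighter than siblings just after staining. After about two hours in dye-free water, larvae with placodes that are still bright are nearly all homozygotes. The evidence is limited to one allele, and enlarged lysosomes are only the presumed explanation, so neither the purity nor the timing can be promised for frogs.

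Please add a pilot in which rinsed tadpoles wait in clean medium in the dark, beside stained wild types. Score them at one, two and three hours, and genotype both bright and faded animals. Quote the purity and recovery you obtain, and enrol by lasting fluorescence only if it separates the genotypes.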